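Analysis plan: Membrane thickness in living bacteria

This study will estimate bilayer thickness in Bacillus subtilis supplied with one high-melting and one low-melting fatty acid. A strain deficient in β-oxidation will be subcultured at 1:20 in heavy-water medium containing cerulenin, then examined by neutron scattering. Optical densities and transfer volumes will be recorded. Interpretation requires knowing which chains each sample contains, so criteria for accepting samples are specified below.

Acceptance will depend on GC/MS of fatty acid methyl esters, performed at every passage. We will sum the native species, including unsupplied iso-branched chains and anteiso-17:0, and divide by total fatty acids. Passaging will end when this fraction is below a tolerance fixed beforehand. A plateau will prompt retitration of the inhibitor.

The calculated carryover, 20^(-n) after n passages, will not be reported as purity. It reaches 0.25% after two passages but omits any continuing synthesis. We will schedule five to eight passages for clearance and adaptation. Because evidence for that allowance is limited, our measurements will override it.

Each passage will include a parallel culture with cerulenin and no fatty acids. Growth in that control will indicate a failed block and disqualify the passage. Neither an arrested control nor vigorous growth in the fed culture will count as proof of replacement.

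Contrast calculations will weight each chain's labeling by its abundance measured at harvest. Unanalyzed samples will be listed by passage count, with a statement that native chains may remain in unknown amounts.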